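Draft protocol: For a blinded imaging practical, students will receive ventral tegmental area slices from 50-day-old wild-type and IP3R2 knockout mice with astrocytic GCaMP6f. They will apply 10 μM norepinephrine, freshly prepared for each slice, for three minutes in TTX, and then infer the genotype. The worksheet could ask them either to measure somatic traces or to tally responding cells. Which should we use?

Comments: Oxidized norepinephrine is an obvious worry in a long class, but fresh solutions deal with it.

A tally presumes that losing one protein makes an all-or-none difference. Where others can partly cover for it, cells respond more weakly without dropping out of the count.

In this region the cover probably comes from other IP3 receptors. Nearly all wild-type somata and around nine tenths of knockout somata can respond, so students who tally might label every slice wild type.

Have them measure traces. Large oscillations should distinguish wild types from knockouts, whose sustained rise can be about a third as high. The knockout evidence is limited, and for unknown reasons not every lab sees wild-type responses, so rehearse before teaching it.

1. Confirm that your wild-type slices respond. If they don't, test hippocampal astrocytes as a positive control.
2. Check that known knockouts differ in size and shape on your rig.
3. Have students calculate ΔF/F0 from a pre-drug baseline, then measure maximum and area over the minute after onset.
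4. Have them assign genotypes by comparing those values and shapes with your rehearsal traces.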